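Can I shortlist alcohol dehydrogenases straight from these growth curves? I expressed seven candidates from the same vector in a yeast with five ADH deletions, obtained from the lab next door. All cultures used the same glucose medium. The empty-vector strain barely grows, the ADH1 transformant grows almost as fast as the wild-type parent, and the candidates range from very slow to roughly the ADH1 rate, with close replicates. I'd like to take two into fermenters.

Yes, rank them by growth rate. A borrowed strain with several deletions becomes misleading when some unrelated defect holds its growth down. Then even the native gene leaves it far behind wild type, and enzymes of very different strength pile up at the same low rate. Your ADH1 transformant nearly matches the parent, so your host has no such limit. It also spreads the candidates out, and there is no reason to rebuild it.

For each culture, subtract the blank, plot ln(OD) against time, and fit the straight exponential portion. Average the slopes across replicates and report each mean with its uncertainty. You can divide by the ADH1 mean to make the table easier to read. Treat candidates whose differences fall within replicate scatter as tied.

Take the top two forward, and measure ethanol yield and by-products before settling on one, because the fastest grower need not be the best producer. If your final strain will carry a single integrated copy, confirm the order at that dosage, as it can change with expression.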